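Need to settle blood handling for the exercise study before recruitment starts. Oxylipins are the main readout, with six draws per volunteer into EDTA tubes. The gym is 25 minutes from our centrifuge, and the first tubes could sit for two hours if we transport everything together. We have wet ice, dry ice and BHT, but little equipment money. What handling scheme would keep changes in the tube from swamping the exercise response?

Chill immediately and give every tube the same delay, or storage time will masquerade as an exercise effect. Ideally, borrow a small centrifuge for the gym.

1. Invert gently and place in ice water. Never freeze whole blood.
2. Spin at a fixed 15 minutes, at 2,000 g for 10 minutes, using chilled inserts.
3. Remove plasma well clear of the buffy coat and add BHT to about 50 µM. It limits autoxidation but won't stop platelet enzymes.
4. Freeze aliquots on dry ice and store at −80 °C.

Otherwise, shuttle tubes on wet ice and spin each at 60 minutes. Before recruiting, compare 15, 60 and 120 minute holds using resting and post-exercise blood from three volunteers, watching TXB2 and 12-HETE especially. Transport everything together only if your main analytes hold steady.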